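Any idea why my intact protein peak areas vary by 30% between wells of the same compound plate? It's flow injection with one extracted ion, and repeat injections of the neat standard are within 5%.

My best bet is that the well contents are changing ionisation. With flow injection, compound, DMSO and salts all spray alongside the protein, suppressing it or shifting its charge distribution, and a single ion is sensitive to both. Your neat standard only shows that the injector and source are steady.

First, reinject a few high and low wells three times each. If the differences persist, compare full spectra. A shifted envelope calls for summing several charge states and matching DMSO across wells. In a heated source, roughly 5 to 15% DMSO can lower the charge, leaving your ion on the envelope's sensitive flank. This varies between setups, so check with a control at your final DMSO concentration. New peaks at higher mass suggest salt or compound adducts, so include those in the total.

If the whole envelope is weaker, spike equal amounts of a reference protein into those wells. If that drops too, you have suppression, and a short C4 desalting step with the salts diverted to waste is the best fix. If it holds, your protein is probably precipitating, sticking or being dispensed unevenly. Try less compound, a low-binding plate and better mixing.

If the reinjections themselves scatter, check for bubbles, low volume and needle height. Spin and seal the plate, and plot area by position and run order to expose edge evaporation or settling.

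For covalent screening, report adduct as a fraction of adduct plus unmodified protein within each well. That cancels most of this variation, so you may not need to fix it.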